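About seven minutes in protease lifts the cells growing around a fragment of heart tissue. It probably lifts the dish's adhesive coating as well. Without serum to replace the coating, new cells can fail to spread, and productive tissue is written off as spent.

Purifying yeast DNA can mislead too. RNA–DNA hybrids at a newly activated gene can go undetected, probably because they disintegrate on the way, while sturdier hybrids give a reassuring positive control. Each procedure seems to remove something that the experimenter assumes is untouched.

Exercise.

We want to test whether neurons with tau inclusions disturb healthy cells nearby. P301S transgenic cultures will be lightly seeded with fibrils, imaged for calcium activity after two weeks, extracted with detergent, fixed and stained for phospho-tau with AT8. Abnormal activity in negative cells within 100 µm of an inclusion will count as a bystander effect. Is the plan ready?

Solution. The argument rests on finding nothing in a sample from which material has been deliberately removed, and delicate structures are the first to go. Detergent corresponds to the protease, and bright inclusions to the sturdy hybrids: they cannot vouch for weaker deposits. A neuron impaired by its own tau could be reported as a healthy victim of its neighbour.

Extraction can erase widespread seed-induced AT8 staining in these cultures. This may not hold in every lab, so first fix seeded and unseeded coverslips in detergent-free 4% paraformaldehyde, then permeabilise and stain. If they differ, classify without extraction and keep early-pathology cells separate from candidate bystanders, lowering the seed dose if negatives are scarce. If both are bright, use MC1, pFTAA or extraction and drop the early class. Always compare neighbours with unseeded P301S neurons, and report a deficit as either undetected pathology or a network effect.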